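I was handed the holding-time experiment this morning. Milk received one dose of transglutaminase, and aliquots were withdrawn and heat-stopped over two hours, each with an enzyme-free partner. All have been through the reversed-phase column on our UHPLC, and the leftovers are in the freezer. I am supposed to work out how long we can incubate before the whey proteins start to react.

These traces come from whatever absorbs UV at each retention time. As incubation proceeds, cross-linked products accumulate, and some probably land under the whey peaks. I could therefore see a flat or rising curve while monomers vanish. I cannot size that bias from the traces, so I need separation by molecular mass. I will thaw the pairs, run non-reducing SDS-PAGE with calibration standards, and divide each whey monomer amount by its partner's. A falling ratio will mark modification. Until I have that, I cannot say that any holding time preserves whey protein.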